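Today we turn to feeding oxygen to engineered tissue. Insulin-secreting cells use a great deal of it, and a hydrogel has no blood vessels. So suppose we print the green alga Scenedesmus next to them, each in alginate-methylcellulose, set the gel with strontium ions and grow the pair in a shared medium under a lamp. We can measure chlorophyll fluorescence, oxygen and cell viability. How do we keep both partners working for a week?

You would probably concentrate on the recipe, so let us get that down. The algal medium is TRIS-phosphate, or TP, with its ammonium chloride exchanged for 0.75 grams of sodium nitrate per litre. The shared medium is one part of that to three of RPMI, with serum, supplements and algal trace elements undiluted. Leave out penicillin/streptomycin and use ampicillin at 100 micrograms per millilitre.

Now, you can get all of that right and still lose your algae. Lift them out of strontium, drop them into the shared medium, and you may have a handsome construct on Monday and no photosynthesis by Friday.

Here is what to underline. Print the inks close together, barely touching. Crosslink for ten minutes in 70 millimolar strontium chloride. Take off the bath, immediately cover the whole construct with TP, and wait five minutes. Then change to the shared medium. Will a splash do? No, you should expect to lose most of the activity that way. Should you fear strontium phosphate precipitating? TP actually holds less phosphate than RPMI, and the gels stay intact.

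Next comes the incubator, at 37 degrees and five percent carbon dioxide. Use red light, 590 to 660 nanometres, at roughly 100 micromoles of photons per square metre per second. Constant white light can kill most beta cells in a day.

We do not know why those five minutes work, or whether plain buffer would serve. The evidence extends to one strain, one crosslinker and this blend, so test your own system. Keep soaked prints, unsoaked prints and algal prints living in TP, and examine them on days one, four and seven. Watch for greening. Subtract steady fluorescence from the saturating-flash maximum, and divide by that maximum to get photosynthetic yield. Allow soaked algae four to seven days to draw level, and measure oxygen before giving up on them. And count living mammalian cells with and without the soak, because a few survivors can give a reassuring insulin stimulation index.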